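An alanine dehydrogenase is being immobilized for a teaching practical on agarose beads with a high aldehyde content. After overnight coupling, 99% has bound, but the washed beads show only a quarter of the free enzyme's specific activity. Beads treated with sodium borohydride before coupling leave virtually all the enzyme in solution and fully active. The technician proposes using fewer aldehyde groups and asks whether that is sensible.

**When can reducing the number of reactive groups backfire?**

It can do so on a hydrophobic support, such as lignin, that binds protein by itself. Sparse groups probably leave more backbone available to inactivate the enzyme. The warning sign is substantial binding even after the reactive groups have been quenched.

**Does anything here point to that problem?**

No. Agarose is hydrophilic, and the reduced beads captured virtually nothing, so attachment depends on the aldehydes. The enzyme also stayed active beside those beads, which argues against damage from the buffer. Distortion through multipoint attachment is a reasonable suspect, and there is no need to coat the surface.

**How should the technician proceed?**

The technician should go ahead and prepare two or three lower densities, holding protein loading and coupling time constant. For each, recovery is the specific activity of the bound enzyme divided by that of the free enzyme. The best choice gives the most activity per gram of washed beads while remaining stable for the length of the practical.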